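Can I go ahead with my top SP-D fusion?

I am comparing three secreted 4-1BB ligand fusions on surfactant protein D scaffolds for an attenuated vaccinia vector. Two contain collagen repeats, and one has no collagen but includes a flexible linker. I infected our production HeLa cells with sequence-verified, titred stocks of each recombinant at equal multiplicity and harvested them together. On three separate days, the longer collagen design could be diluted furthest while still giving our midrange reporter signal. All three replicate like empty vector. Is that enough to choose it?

Best answer: Dilution endpoints like yours arise from two things multiplied together, namely how much protein the cells secrete and how active each unit of it is. The ranking therefore applies to the expression system that supplied the supernatants.

That becomes a concern when people transfect transfer plasmids into infected cells and use the result to predict a finished virus. A collagen-containing SP-D fusion can win that way, then be made so poorly from the genome that a collagen-free version overtakes it. The evidence is narrow, but it justifies building both before deciding.

Your supernatants came from the recombinants themselves. Any effect of genomic expression on yield is already included in your endpoints, so there is no change of system left to upset the order. You have also matched multiplicity and harvest time, used production cells, repeated the infections and checked replication.

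So yes, choose the longer collagen design. Reproducible activity per volume at an unsaturated signal is the right criterion, and its collagen content gives you no reason to overrule that measurement.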